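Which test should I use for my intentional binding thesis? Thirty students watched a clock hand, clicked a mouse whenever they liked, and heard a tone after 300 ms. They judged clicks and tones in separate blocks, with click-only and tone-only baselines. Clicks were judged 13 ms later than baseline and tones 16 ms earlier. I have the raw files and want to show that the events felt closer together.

Most people would run paired t-tests against baseline, but significance would only show that reports moved. Even in separate blocks, students sometimes time the wrong event. Each mean then moves by roughly the error rate times the delay, so about 5% errors could explain your numbers.

Keep the apparent outliers, set the click to time zero, and work student by student.

Build normal densities fA and fO from the baselines, with variances vA and vO, placing the tone's 300 ms later. That is your null. Next fit (1 − p)fA + p·fO to click judgments and its mirror image to tone judgments, sharing p.

For causal inference, draw 100,000 null pairs (A, O). Let D = O − A, V = vA + vO + 100, and L be the Normal(0, V) density at D. With c free, q = cL/[cL + (1 − c)/250]. Move A by D·vA/V and O by −D·vO/V, either with probability q or scaled by q.

Maximize the likelihoods and count AIC winners, calling differences below 2.5 ties. Report p and, by advance plan, your t-tests with and without students best fitted by wrong-event reports.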